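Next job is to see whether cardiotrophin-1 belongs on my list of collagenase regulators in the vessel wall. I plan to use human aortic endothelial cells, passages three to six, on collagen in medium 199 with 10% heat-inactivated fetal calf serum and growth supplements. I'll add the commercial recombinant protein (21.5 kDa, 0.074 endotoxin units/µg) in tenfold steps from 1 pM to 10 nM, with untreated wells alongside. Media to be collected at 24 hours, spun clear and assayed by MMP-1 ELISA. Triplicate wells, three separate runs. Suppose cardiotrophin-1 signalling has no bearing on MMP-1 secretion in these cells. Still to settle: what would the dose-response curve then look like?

If cardiotrophin-1 signalling has no effect on MMP-1, any trend with dose must come from something else in the vial. Endotoxin is the obvious candidate, because it rises with the protein, and serum supplies the soluble CD14 and LPS-binding protein that let endothelial cells respond to it.

At 21.5 kDa, the top dose of 10 nM is 0.215 µg/mL. Multiplying by 0.074 EU/µg gives 0.016 EU/mL, or roughly 2 pg/mL of endotoxin. Appreciable endothelial activation generally takes roughly 100 pg/mL to several ng/mL, so even the top dose falls short by about fiftyfold or more, and each dilution widens that gap tenfold. The serum itself may well contribute more endotoxin, equally to every well. Contamination at the stated level is therefore too small to bend the curve.

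Background secretion also deserves a look. Endothelial cells on collagen with serum and growth supplements release MMP-1 constitutively, plausibly reaching nanograms to tens of nanograms per millilitre in 24 hours. This could exceed the ELISA range, but diluting the medium solves that, and it cannot create a dose dependence. Nor is the added protein a meaningful nutrient or carrier, at 0.2 µg/mL beside several milligrams per millilitre of serum protein.

The expected curve is flat from 1 pM to 10 nM, sitting at the nonzero basal MMP-1 level of the untreated wells. Normalised to those wells, every dose should read about 100%, with ordinary scatter and no upturn at the top.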